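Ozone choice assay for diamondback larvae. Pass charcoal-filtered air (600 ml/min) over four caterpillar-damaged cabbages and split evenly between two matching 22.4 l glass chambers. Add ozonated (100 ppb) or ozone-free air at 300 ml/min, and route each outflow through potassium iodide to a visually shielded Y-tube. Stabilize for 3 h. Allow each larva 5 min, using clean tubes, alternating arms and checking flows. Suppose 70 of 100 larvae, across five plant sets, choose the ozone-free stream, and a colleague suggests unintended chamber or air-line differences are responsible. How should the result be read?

I picture what reaches a larva at the fork. Could it simply be avoiding ozone? Potassium iodide removes ozone efficiently, and both streams pass through it, so direct avoidance would require scrubber failure, which an outlet reading would readily reveal. The plants sit upstream and never encounter ozone, so both arms start with the same odour.

Following an odour molecule, I find that it enters 22.4 litres flushed at 600 ml/min and stays about 37 minutes on average. If 100 ppb describes the added air, it meets roughly 50 ppb after mixing. That is enough to consume a substantial share of reactive terpenes and form oxidation products. Three hours provides nearly five air changes, so the larva meets an essentially settled blend.

Could the chambers or lines explain the preference? Alternating arms removes side bias but would not remove an odour tied to one chamber. However, that odour would have to shift choices from 50:50 to 70:30 despite matching glass, a shared plant source, identical scrubbing, checked flows and visual shielding. Nothing described suggests such a difference, whereas ozone supplies a deliberate and chemically sufficient one. Swapping the ozonated chamber would be an easy confirmation, but I would not withhold the interpretation for it.

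I would read the result as larvae preferring the unozonated odour of damaged cabbage, with about 70% choosing it, most likely because ozone altered the blend in transit. The assay does not distinguish loss of attractants from formation of repellent products.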